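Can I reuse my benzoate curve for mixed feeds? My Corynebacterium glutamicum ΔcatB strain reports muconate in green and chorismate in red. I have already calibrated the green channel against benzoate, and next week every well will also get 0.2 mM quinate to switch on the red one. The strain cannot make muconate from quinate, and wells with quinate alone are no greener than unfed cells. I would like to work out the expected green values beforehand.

Best answer: Your old curve will probably predict too little green. Although silent alone, quinate can amplify this strain's benzoate response, even at 0.1 mM. Measure replicate cultures with no addition, benzoate (A), quinate (B) and both, keeping benzoate below saturation. From mean green fluorescence, calculate E = (F_AB − F_B)/(F_A − F_none). Reuse the curve only where E matches 1 within replicate scatter. Otherwise, delete qsuB, which diverts quinate carbon to protocatechuate and is required for the boost. Then repeat all four conditions and recalibrate both sensors.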